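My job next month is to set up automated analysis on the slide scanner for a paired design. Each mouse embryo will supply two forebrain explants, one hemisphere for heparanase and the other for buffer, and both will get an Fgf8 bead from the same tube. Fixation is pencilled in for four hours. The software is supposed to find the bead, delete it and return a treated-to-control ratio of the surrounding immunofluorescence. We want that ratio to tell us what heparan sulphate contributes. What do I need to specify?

Pairing takes care of differences between embryos, but it does nothing to keep the two beads alike once they are implanted. In this tissue, heparanase pretreatment leaves an Fgf8 bead with around half its signal at four hours, while its partner in buffer stays level. My ratio would combine a weaker source with altered tissue, and the software would erase the sign of it.

So the schedule has to change before I write any code. I need separate pairs fixed at one, two and four hours, with partners processed alongside each other. Could I manage with one early time? No. The treated profile sits above control at one hour and below it at two, with the beads still matching, before fading almost completely by four. One early sample would hide the switch.

Next comes acquisition. I'll have the sections stained in a single run, turn off the scanner's automatic exposure and choose one setting that doesn't saturate the beads. Clipped beads could look equal when they aren't.

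Then I need the pipeline to do things in this order. It finds the bead outline, measures a thin band at the outer edge, subtracts background and saves the value with the explant's identity. Only then does it delete the bead and export intensity against distance. I want those full profiles, because a summed signal can miss the early differences.

For each time, I'll compare bead values between treatments. If the difference goes beyond the spread among explants, that time gets flagged as having unequal sources. I expect this at four hours.

It's tempting to divide by the bead value and carry on, but that isn't an established fix. Flagged times will go out with the depletion shown and a sentence saying that source and tissue effects can't be told apart. I'll ask for the extra pairs today and assign differences to the tissue only at unflagged times.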